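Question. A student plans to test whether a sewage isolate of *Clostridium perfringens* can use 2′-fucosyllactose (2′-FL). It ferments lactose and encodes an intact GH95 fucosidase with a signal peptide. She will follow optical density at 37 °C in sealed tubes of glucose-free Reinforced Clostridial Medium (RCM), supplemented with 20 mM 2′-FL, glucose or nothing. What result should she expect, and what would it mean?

Model answer. The design infers what an organism can do from one indirect readout in one setting. A positive would be informative, but a negative may reflect either the organism or the setting, and the readout cannot say which.

Here the readout is turbidity and the setting is RCM. The genome suggests extra growth on 2′-FL, but the limited evidence for this species points the other way: in RCM, cultures tend to level off early, with or without the sugar. Such strains can nevertheless consume it in yeast-Casitone medium, a difference that remains unexplained. She will probably see overlapping curves and be tempted to declare the enzyme defective, particularly if glucose supports good growth.

She should record that outcome as "undetermined". A GH95 gene alone proves little, but it points towards the medium when the enzyme is predicted to be secreted, as here, or a fucosyllactose transporter is present. She should add yeast-Casitone cultures with matching controls, incubate for 48 hours, and compare all supernatants with uninoculated medium by thin-layer chromatography. Disappearance of 2′-FL, together with extra growth or acid in either medium, would establish use.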